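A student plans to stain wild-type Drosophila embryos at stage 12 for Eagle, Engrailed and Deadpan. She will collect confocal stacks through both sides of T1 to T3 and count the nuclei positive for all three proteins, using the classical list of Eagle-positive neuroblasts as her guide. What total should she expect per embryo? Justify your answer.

Model answer: The prediction relies on an inherited list of marked cells. Such lists mislead when an overlooked population also satisfies the selection rule.

The Eagle list does have an omission. Thoracic hemisegments contain five positive neuroblasts, compared with four in the abdomen. The additional cell expresses Msh and can be mistaken for NB3-3, which is actually its Msh-negative lateral neighbour.

However, this student's rule requires Engrailed, which both of those cells lack. No overlooked cell qualifies, so the classical list serves. The triple-positive neuroblasts are NB6-4 and NB7-3, both still present at stage 12. She should count as planned and expect two in each of six hemisegments, or twelve per embryo.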